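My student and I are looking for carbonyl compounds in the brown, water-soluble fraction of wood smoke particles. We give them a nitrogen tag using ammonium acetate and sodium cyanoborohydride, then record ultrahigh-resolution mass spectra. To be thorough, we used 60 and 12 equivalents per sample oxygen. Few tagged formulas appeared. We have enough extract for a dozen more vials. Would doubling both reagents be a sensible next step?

Try less first. In complex organic matter, overdosing can give spectra much like underdosing, so doubling could weaken your tagging further. Nobody knows why, and smoke extracts may have their own optimum.

Divide your vials into triplicates at 0/0, 2/0.4, 10/2 and 60/12 ammonium/hydride equivalents per oxygen. Stir for 48 hours, and acidify in a fume hood because hydrogen cyanide can form. Keep the dose that maximizes both nitrogen-containing intensity and extracted nitrogen. If conversion remains low, extend that reaction to a week, expecting to recover less carbon. Remember that aldehydes also take the tag.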